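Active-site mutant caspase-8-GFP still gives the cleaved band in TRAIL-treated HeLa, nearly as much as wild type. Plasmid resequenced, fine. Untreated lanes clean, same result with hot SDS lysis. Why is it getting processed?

Most likely the endogenous caspase-8 is cutting it. HeLa cells have their own, and your mutant still has its death effector domains and cleavage sites, so it is recruited to the TRAIL receptor complex and processed by active neighbours. The mutation only stops it from cutting other things. Your sequencing and hot SDS controls already argue against a wrong plasmid or cleavage after lysis.

The cleanest test is to express wild type and mutant in CASP8 knockout cells. Wild type should restore TRAIL-induced processing, while the mutant should stay largely full length. Keep expression low, since excess wild type activates by itself. The quicker version is siRNA for 48 to 72 hours against the endogenous UTR, provided your construct lacks it, though leftover enzyme may still give some cleavage. Confirm depletion with a caspase-8 antibody, which will distinguish the endogenous doublet near 55 kDa from the fusion at a little over 80 kDa.

The next contributor is feedback from downstream caspases, particularly caspase-6 activated by caspase-3, once the cells start dying. Take samples at 0, 30, 60, 120 and 240 minutes and blot for GFP, cleaved caspase-3 and PARP. Cleavage before caspase-3 activation points to the receptor complex. Bcl-2 or Bcl-xL overexpression separates the two more cleanly, because HeLa cells rely on mitochondrial amplification, so it suppresses the feedback while leaving receptor processing intact. If cleavage survives caspase-8 knockout, try knocking down caspase-10, which is recruited to the same complex.

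A 30 minute pretreatment with 20 to 50 µM zVAD-fmk should reduce the band and confirm caspase dependence, but I wouldn't rely on IETD or DEVD inhibitors to identify the enzyme, as they cross-react too much.

If you need a construct that stays intact, also mutate the cleavage aspartates to alanine (D374 and D384, plus D210 and D216 for prodomain release, in the 479-residue isoform). If you just need an inactive control, use your current mutant in the knockout.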